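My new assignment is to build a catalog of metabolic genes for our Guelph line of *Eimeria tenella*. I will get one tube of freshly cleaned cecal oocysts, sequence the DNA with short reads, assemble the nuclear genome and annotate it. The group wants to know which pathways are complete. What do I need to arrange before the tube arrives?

Thin coverage would make genes look absent, so I need depth first. A big DNA yield won't guarantee it, since fresh preparations can return few parasite reads. Extracting right after sporulation could leave me a tenth of the five-week depth.

Perhaps contaminating DNA decays, or perhaps the walls weaken. I can't count on extra purification or harder beating, as neither is a proven substitute. I'll reserve a shaker at 21 °C, give the oocysts about five weeks in 2% w/v potassium dichromate, and then wash, extract and sequence generously.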